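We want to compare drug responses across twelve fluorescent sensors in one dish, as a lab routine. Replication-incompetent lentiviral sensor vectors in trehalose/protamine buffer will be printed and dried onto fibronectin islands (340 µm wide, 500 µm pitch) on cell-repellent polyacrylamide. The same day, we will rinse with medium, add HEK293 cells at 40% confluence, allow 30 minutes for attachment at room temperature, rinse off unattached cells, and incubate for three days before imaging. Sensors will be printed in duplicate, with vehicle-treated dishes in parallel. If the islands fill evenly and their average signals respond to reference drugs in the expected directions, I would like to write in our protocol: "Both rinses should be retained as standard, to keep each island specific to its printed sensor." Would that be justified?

Your sentence credits both rinses with preserving specificity, so it depends on what could move a sensor between islands. The polyacrylamide should stop cells from crossing the 160 µm gaps, and replication-incompetent vectors will not spread from transduced cells. Neither feature stops printed virus from travelling through the medium.

The second rinse has a clear rationale. It removes unattached cells that might pick up virus on one island and settle on another, along with free particles that would otherwise remain for three days.

The first rinse is less straightforward. Trehalose protects the virus during drying, but it also dissolves almost immediately, so rinsing can release particles from all twelve sensors into shared liquid. Protamine promotes transduction by helping virus stick to surfaces, and it could equally help released particles stick to neighbouring fibronectin islands. This rinse may therefore clear loose virus, spread it, or strip away useful dose. Omitting it is not necessarily better, because the cell suspension would then dissolve the spots with cells already present. The balance has not been measured.

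Would your proposed results settle it? Even filling reflects cell attachment. An island with a sizeable minority of cells expressing the wrong sensor could still respond in the expected direction on average, although its amplitude would be distorted. Duplicates and vehicle dishes would share the same problem, and every dish receives both rinses, so neither rinse's contribution is tested.

The sentence would therefore not be justified yet. Print two distinguishable fluorescent vectors on alternating islands, with some buffer-only islands, and compare both rinses against omission of each one. On day three, count correctly and wrongly labelled cells per island, and make a rinse standard for specificity only if it reduces the wrongly labelled fraction.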